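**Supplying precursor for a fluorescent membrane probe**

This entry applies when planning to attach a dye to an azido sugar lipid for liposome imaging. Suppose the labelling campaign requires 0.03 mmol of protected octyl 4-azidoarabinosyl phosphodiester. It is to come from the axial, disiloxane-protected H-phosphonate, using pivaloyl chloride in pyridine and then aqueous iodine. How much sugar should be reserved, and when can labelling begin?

1. Substitute the less nucleophilic 2,6-lutidine in both stages, because pyridine can bond to this sugar's anomeric carbon, creating a major pyridinium by-product.
2. Reserve at least 0.1 mmol of sugar, since lutidine typically gives 30–40%, without a proven edge over pyridine.
3. Couple each 0.1 mmol with 0.4 mmol of octanol and 0.45 mmol of pivaloyl chloride in 2.4 mL of dry lutidine at room temperature. Track it by ³¹P NMR, as completion takes one day, sometimes two.
4. Form the phosphate with 0.15 mmol of iodine in 50:1 lutidine/water (one hour, 0 °C).
5. Schedule labelling to follow two coupling days and purification.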